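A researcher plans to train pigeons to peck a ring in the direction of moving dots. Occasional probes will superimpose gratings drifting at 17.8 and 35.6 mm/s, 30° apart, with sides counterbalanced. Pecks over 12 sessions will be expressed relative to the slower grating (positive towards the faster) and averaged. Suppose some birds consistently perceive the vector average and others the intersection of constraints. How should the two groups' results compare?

I'll start with the motion on the screen, taking each speed as perpendicular to its grating's stripes, with the slower at 0° and the faster at +30°. Adding the vectors gives 48.6 mm/s along the slower direction and 17.8 across it, so their average points to about +20°. The intersection of constraints requires v cos θ = 17.8 and v cos(θ − 30°) = 35.6, giving about +66° at 44 mm/s, well beyond both components.

Next the motion becomes a percept. Could a bird follow one grating on some trials and the other on the rest? Its mean would fall between 0° and 30°, and choosing the faster two thirds of the time would mimic the vector average. That matters when classifying an unknown bird, where I would look for separate peaks in the raw pecks. Here, though, the birds are stipulated to integrate consistently, and no such mixture could produce +66°.

The percept then becomes a peck, and some precision is lost to motor scatter or favoured positions on the ring. Scatter broadens each distribution without moving its centre much, and mirror-image probes largely cancel a clockwise or anticlockwise bias. Trained birds would need very large systematic errors to erase a 46° gap. Finally, coding angles as positive towards the faster grating keeps the real effect from cancelling across sides, and both predictions lie far from the ±180° wraparound.

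I therefore expect clearly separated groups. The vector-average birds should centre near +20°, between the gratings, and the intersection-of-constraints birds near +66°, about 36° beyond the faster grating and 46° from the other group.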